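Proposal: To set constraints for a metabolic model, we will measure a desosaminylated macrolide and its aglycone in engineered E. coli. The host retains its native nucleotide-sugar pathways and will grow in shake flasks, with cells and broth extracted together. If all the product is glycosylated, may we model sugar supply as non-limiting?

Review: Aglycone hidden in the pellet need not trouble us, since you extract whole cultures. However, several processes will be using one pool, and established users can crowd out the one being studied. A mutant of the immune sensor RIG-I recovers abundant RNA but little that is stimulatory, probably because host RNA occupies it in place of viral RNA.

Your host's enzymes likewise claim the precursor of TDP-desosamine. Aglycone need not build up in consequence, because adding the sugar pathway can itself cut polyketide output, by an unknown mechanism. The model would then assign the whole limitation to the synthase.

Complete conversion is compatible with a more than tenfold response to sugar supply. Include an otherwise identical aglycone-only strain, and express molar glycoside plus aglycone as a fraction of its output. If the fraction is small, delete rmlC, wecDE and vioAB, sparing rmlA and rmlB, and measure the titre response before fixing that constraint.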